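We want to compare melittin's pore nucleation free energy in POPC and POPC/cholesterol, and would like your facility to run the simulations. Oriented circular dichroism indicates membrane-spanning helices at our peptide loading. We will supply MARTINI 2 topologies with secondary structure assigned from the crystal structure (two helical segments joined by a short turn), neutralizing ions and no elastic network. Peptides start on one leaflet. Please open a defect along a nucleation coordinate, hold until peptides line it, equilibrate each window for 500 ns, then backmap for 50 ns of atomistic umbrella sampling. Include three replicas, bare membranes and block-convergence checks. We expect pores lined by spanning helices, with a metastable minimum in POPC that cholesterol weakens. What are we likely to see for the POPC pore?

Your replicas, bare membranes and block checks cover ordinary sampling error, and holding the defect open addresses slow peptide recruitment. Starting on one leaflet is also reasonable, since an open pore gives the peptides a route across. What remains is whether they will take that route as spanning helices.

In MARTINI 2, the secondary structure assignment sets the backbone bonded terms for the whole run. Your two helical segments will stay helical, but the turn will have much softer terms, with no directional hydrogen bonds or elastic network to maintain the angle between the segments. A modest kink in the crystal therefore becomes a flexible hinge in the model.

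That matters because melittin is charged at its N-terminus and strongly charged near its C-terminus. To span the membrane, it must carry one end across to the far leaflet. A hinged peptide can instead fold into a U or V, leaving both ends among the original headgroups while its middle dips into the defect. Starting every peptide on one side makes this arrangement especially accessible, and it could satisfy your criterion that peptides line the pore. Real melittin does flex near its proline, but your oriented circular dichroism points to a spanning population that these shapes would not represent.

Would backmapping repair this? Fifty nanoseconds can relax side chains, water and local lipid packing, but it is unlikely to straighten several crowded peptides and move their termini across the bilayer. The atomistic windows would largely inherit the coarse-grained arrangement. All three replicas could agree and pass the block checks while sharing that bias. Nor should it cancel between membranes, because cholesterol thickens the bilayer and changes the cost of spanning it.

For POPC, I therefore expect a largely lipid-lined toroidal pore, with many bent or U-shaped peptides at the entry rim and few spanning helices, although findings on whether a hinge traps peptides this way vary from lab to lab. The metastable minimum may be shallow or absent, and any that appears could belong to the wrong structure.

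I would run the comparison with a revised topology, assigning a continuous helix through the turn for both membranes and releasing that constraint in the atomistic stage. Before full production, we should check hinge angles and terminal depths in a short POPC pilot to confirm that the peptides actually span.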